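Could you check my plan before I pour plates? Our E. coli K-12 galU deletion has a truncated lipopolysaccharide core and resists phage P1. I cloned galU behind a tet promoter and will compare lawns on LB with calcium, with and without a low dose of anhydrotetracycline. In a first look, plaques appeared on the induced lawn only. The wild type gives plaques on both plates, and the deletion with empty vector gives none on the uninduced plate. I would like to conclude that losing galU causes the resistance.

Your comparison suits the question. Induction becomes hard to interpret when the inducer is a sugar, such as arabinose or galactose, because a sugar can itself relieve a defect in sugar metabolism. Plaques may then return without any help from the cloned gene. Your inducer is anhydrotetracycline, so both plates offer the same sugars and that problem does not arise.

Go ahead with the ordinary complementation test. Grow the wild type, the complemented mutant and your usual empty-vector strain to similar densities, and pour lawns with and without inducer. Keep the calcium constant, since P1 needs it, and use an inducer dose that leaves growth normal.

Spot tenfold phage dilutions and count separate plaques. Calculate efficiency of plating as the titer on the test strain divided by the wild-type titer on the same medium, and repeat with independent cultures.

If induction brings that ratio close to one, report that galU complements the resistance. A few plaques without inducer would be consistent with promoter leakage. There is no need to change promoters or screen a panel of sugars.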